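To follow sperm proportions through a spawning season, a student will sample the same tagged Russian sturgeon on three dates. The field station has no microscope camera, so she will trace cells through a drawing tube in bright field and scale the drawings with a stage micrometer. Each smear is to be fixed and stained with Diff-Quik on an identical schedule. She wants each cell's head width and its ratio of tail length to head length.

The telling detail is that Diff-Quik will be used to size sturgeon heads, which it swells even when they are fixed.

Let the true head and tail lengths be H and T. If staining multiplies head length by s and reveals a fraction f of the tail, the drawing gives a ratio of (f/s) × T/H. Swelling also inflates width directly. An identical schedule at best holds these errors constant, whereas accurate dimensions require both f and s to be near one. Short staining leaves tails barely visible, and longer staining swells heads, as plain eosin also does. No established correction factor exists.

She therefore needs Spermac, which reveals tails while keeping heads close to their electron microscopy dimensions. On each date, she should fix smears in the supplied fixative for 5 minutes, air-dry for 15 minutes at 37 °C, then stain for 1 minute apiece in A, B and C, following each with tap water. After drying, she can trace about 30 cells per male at 1000×. Because validation is sparse, she should first compare a few stained heads with unstained ones.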